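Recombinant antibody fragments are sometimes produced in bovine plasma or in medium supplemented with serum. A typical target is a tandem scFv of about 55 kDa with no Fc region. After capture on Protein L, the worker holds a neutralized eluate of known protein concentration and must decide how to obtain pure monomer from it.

Exploit the missing Fc. Apply the eluate to Protein G in PBS at pH 7.2 and collect the unbound product, leaving most bovine IgG behind. Binding charts make this seem unnecessary, but even slight retention of abundant IgG on Protein L matters. Follow with size exclusion, screening fractions by silver stain and blot, because albumin–product complexes elute early and a 50 kDa kappa species travels with the monomer. Experience across constructs is scant, so let an IgG ELISA of the eluate decide. Omit Protein G for serum-free material or fragments that bind it.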